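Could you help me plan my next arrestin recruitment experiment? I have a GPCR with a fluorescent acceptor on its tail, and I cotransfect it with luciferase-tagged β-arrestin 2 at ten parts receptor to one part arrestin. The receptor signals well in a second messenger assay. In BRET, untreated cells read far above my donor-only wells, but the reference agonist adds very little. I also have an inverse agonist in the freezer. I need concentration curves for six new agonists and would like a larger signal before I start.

Your most useful next experiment is to cut the receptor DNA sharply. If the receptor is active without ligand, a tenfold excess may supply enough active copies to occupy the available arrestin. That would explain both the high resting ratio and the small response, and it would make all six compounds look less efficacious than they are.

First, fix the arrestin plasmid at a low amount that still gives dependable counts. In a six-well plate, start with 100 ng and pair it with 1, 3, 10, 30, 100, 300 or 1,000 ng of receptor plasmid. Equalise total DNA with empty vector and include arrestin alone. These amounts are only a starting screen, but keep the lowest ones, because ratios from 10:1 to 1:1 could all lie on the same plateau.

Second, split each transfection among vehicle, saturating reference agonist and your inverse agonist, and read them after the same interval.

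Third, divide acceptor counts by donor counts. Vehicle minus donor-only gives net basal BRET, and ligand minus vehicle gives ΔBRET.

Fourth, plot the baseline and both responses against receptor DNA. If my explanation holds, the inverse agonist will pull the signal down at high doses. As you dilute, that drop will fade, the baseline will fall and the agonist response will grow. Run your six curves at the dose with the largest reproducible positive ΔBRET, and save high expression for inverse agonist curves.

Finally, confirm that donor counts hold steady across the series. Basal BRET should saturate against the acceptor-to-donor expression ratio, while a free acceptor control should give a shallow straight line.

The evidence for this behaviour comes from tagged P2Y1 in one cell line, so treat the series as a test for your receptor. If the baseline disappears and no agonist response emerges at any dose, look for another cause.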